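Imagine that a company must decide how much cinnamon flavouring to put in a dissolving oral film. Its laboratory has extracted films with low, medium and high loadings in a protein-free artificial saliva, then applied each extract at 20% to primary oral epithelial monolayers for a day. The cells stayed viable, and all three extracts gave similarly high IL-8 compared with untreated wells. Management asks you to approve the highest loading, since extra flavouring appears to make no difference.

Before you sign, ask whether this assay could have seen a difference. At that percentage, saliva salts alone may raise IL-8 something like 15-fold in perfectly viable cells. The exact size is poorly established, but such a background could hide the flavouring's effect, and your approval would rest on it.

So send back a request for blanks at 1, 2.5, 5, 10 and 20%, assayed neat, 1:5 and 1:25. Divide each by the medium control, and take the highest percentage inside a tolerance you set beforehand from control variation. If none fits, use medium for extraction or qualify full-thickness tissue, whose IL-8 seems largely undisturbed by saliva. Other markers there need their own blanks.

You may want a stronger extract to offset a lower percentage. Measure its flavouring content, because tripling the film need not triple what dissolves.

Now retest all loadings, plus unflavoured film, at equal saliva content, dividing each by the matched blank. Show that a known stimulus still stands out, and repeat across donors. Those results can inform the loading decision.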